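Anyone comparing enzyme treatments in mice with Fabry disease would assume that the better one leaves much less stored lipid in the kidney. But the hydroxylated forms of that lipid barely respond, for unknown reasons. Add them into the total, and quite different treatments look nearly alike.

Cell biologists meet this too. In cells lining blood vessels, the regulator DLC1 blocks activation of the signalling protein Rho at the bottom membrane. Grind up the cell, and active Rho from elsewhere conceals the block. Both measurements lump the part that responds with a part that doesn't.

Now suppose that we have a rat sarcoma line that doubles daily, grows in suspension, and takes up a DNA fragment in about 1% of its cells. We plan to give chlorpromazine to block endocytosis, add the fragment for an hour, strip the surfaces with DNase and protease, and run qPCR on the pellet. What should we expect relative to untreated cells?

That pellet is another total, and whatever its unresponsive members contribute can bury the response. The rare competent cells correspond to the treatable lipid, or the bottom membrane. The other 99% are everything else, with one difference: they may not stay constant. If the drug makes just 1% of cells leaky, and each admits as much DNA as a competent cell, complete inhibition reads as no effect. We would dismiss a real route.

So don't count on a fall. In mouse carcinoma cells, some inhibitors raise the signal roughly 5- to 30-fold despite stripping, probably through membrane damage. Which drugs do so varies with cell type, so for our sarcoma this is a suspicion to check.

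Titrate several inhibitors, with a membrane-impermeant dye present during exposure to fluorescent DNA. Multiply the newly leaky fraction by those cells' DNA brightness relative to competent cells, and divide by the competent fraction. Interpret the qPCR only at doses where that number is well below the decrease you hope to detect.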